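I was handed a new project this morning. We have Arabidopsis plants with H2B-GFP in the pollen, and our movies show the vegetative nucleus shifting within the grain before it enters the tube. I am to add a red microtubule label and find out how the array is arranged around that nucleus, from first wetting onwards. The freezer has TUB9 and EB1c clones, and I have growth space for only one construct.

I should spend that space on LAT52::mCherry-MBD, the MAP4 microtubule-binding domain tagged at its N-terminus, because my movies have to begin in the grain.

The freezer clones are tempting. However, mScarlet-TUB9 would show filaments only once there was a tube. Tubulin fusions give mostly haze in grains, and using the native promoter in a tub9 mutant would not cure that. EB1c would end up inside the very nucleus I am tracking.

I will verify which species the domain comes from, transform wild type and screen both grains and tubes. I want a homozygous line of middling brightness to cross with H2B-GFP. It must germinate, grow and set seed normally, and lose its filaments in oryzalin. Since tubes can grow without microtubules, I also need wild-type anti-β-tubulin staining at both stages to judge bundling.

Dry grains should look diffuse, so I will judge them after wetting, allowing a minute or two for faint filaments to appear. Other labs have had mixed outcomes, which means I need to see this myself before crossing.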